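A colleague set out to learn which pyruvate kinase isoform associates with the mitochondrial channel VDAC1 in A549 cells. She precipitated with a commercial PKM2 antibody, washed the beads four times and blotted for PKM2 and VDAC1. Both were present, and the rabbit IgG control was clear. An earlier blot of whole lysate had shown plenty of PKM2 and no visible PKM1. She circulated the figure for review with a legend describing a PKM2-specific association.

PKM1 was sought only in whole lysate, although precipitation can concentrate an invisible protein into an obvious band. The isoforms differ by a single alternative exon, and an antibody that separates them on a Western may capture both when they are folded. PKM1's partners would then be credited to PKM2, with the IgG lane still clear.

She should run input, IgG and IP on duplicate membranes, since the isoforms migrate together, and detect PKM1, PKM2 and VDAC1. She should then repeat everything in cells lacking PKM2 but retaining PKM1. This matters most, because wild-type lysate cannot separate direct capture from mixed oligomers.

If PKM1 and VDAC1 remain in the knockout input but disappear from its pulldown, recovery depends on PKM2. If both persist above IgG, the legend should call the isoform unresolved until each is tagged and pulled down separately at comparable expression. PKM1 can rise after PKM2 loss and exaggerate cross-capture, so she should compare the inputs too. Evidence on how often antibodies behave this way is thin, and these controls will test hers.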